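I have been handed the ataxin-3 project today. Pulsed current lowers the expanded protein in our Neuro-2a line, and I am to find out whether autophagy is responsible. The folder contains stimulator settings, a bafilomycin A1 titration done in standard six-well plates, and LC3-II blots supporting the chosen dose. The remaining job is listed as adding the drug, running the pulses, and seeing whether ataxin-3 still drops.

Those titration plates never saw current. Stimulation can pull LC3-II nearly back to vehicle levels despite bafilomycin. The evidence is thin, so I will check on our rig. I need drug and vehicle dishes, each pulsed or sham, with the drug left in and everything lysed as the pulses stop, before markers can rebound. I will compare the drug-induced rise in normalized LC3-II between pulsed and sham dishes. If pulsing clearly shrinks it across replicates, my block is unverified, and I cannot call any remaining ataxin-3 loss autophagy-independent.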